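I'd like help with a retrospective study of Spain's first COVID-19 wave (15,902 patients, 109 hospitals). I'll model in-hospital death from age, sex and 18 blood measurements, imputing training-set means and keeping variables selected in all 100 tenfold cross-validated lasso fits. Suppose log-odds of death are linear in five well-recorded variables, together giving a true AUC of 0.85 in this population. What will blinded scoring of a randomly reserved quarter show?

You will have about 11,900 patients for training and 4,000 for scoring. Assuming mortality of roughly 20%, that gives over 2,000 training deaths for only 20 candidate predictors, leaving little room for overfitting. The true relationship matches a logistic model, and its five variables are well recorded, so mean imputation costs little. Those carrying appreciable signal should survive all 100 fits, and an extra correlated marker would barely alter the ranking of patients.

Could peculiarities of Spain's first wave flatter the result? They could matter if you applied the model to another country or period. Here, the reserved quarter is drawn at random from the very population in which the true AUC is 0.85, so there is no change of setting to cause a drop. What remains is mainly sampling error, with a standard error of roughly 0.008 for about 800 test deaths.

Blinded scoring should show an AUC very close to 0.85, most likely between 0.83 and 0.87.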